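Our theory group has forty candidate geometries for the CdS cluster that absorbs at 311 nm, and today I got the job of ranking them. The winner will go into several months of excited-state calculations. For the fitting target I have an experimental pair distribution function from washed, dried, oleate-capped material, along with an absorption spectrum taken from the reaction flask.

Before ranking anything, I need to know what was in the capillary. The spectrum predates the workup, which can convert some oleate clusters into conventional quantum dots. A fit to that mixture would reward overly large, orderly candidates, and I have no known dot fraction to subtract.

I will look for sharp correlations outlasting 10–20 Å and redisperse leftover solid to look for absorption redward of the cluster peak. Oleate does not always fail, so the data may be usable if both checks pass and the peak remains narrow at 311 nm.

Otherwise I will request fresh powder, synthesized from cadmium phenylacetate, incubated cold, minimally washed and quickly dried under vacuum. That ligand's advantage has not held uniformly across labs, so I want spectra at each stage and after scattering.

I also need temperature controlled and logged from drying through data collection. At 50 °C the solid can become the 322 nm isomer, which differs mainly at 5–17 Å. Fitting starts once I have confirmed that the feature near 8 Å is single, since splitting indicates that other form.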